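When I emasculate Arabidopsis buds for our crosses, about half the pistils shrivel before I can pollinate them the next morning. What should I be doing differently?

Most likely the pistils are being bruised or drying out. Forceps damage is often invisible until the next day, and a bare pistil loses water quickly in a growth room's airflow.

Use the largest buds that are still closed, with white petal tips barely showing and no pollen shed, since younger ones are much more fragile. Keep two or three on the main inflorescence of a vigorous, well-watered plant, and snip off the other buds, flowers and siliques. Working under a dissecting scope with fine, well-aligned forceps, ease the sepals apart and pluck the six anthers, leaving as many sepals and petals as you can for protection. Avoid gripping the pistil or bending the pedicel, and let the forceps dry after cleaning them in ethanol. Gently taping the stem down helps a lot.

Afterwards, cover the inflorescence loosely with plastic wrap or a small bag, and keep the plant at about 20 to 22 °C, away from fans and hot lamps. Pollinate when the stigma looks fuzzy, using a freshly opened flower, and uncover it a day later.

To find the cause, emasculate twenty buds and cover half. If only the uncovered ones shrivel, it is drying. If both groups fail, look for brown marks or limp pedicels, which indicate injury. If only the smallest die, you are starting too young.

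You can also skip the overnight wait and pollinate straight after emasculating. This usually works well with mature buds, and you can add more pollen the next morning. A successful cross will be visibly elongating within about three days.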